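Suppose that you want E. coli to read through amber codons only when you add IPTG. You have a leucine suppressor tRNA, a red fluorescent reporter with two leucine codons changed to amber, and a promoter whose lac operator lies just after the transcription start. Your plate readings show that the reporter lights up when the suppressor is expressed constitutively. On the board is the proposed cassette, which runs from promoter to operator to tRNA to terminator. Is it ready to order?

Trace the RNA with me. Polymerase copies the operator first, so your tRNA is born with a foreign extension. You might expect RNase P to trim it, as it trims natural leaders. But a transcribed operator can abolish suppression, leaving your cells dark with or without IPTG.

You need that operator for repression, so leave it where it is and make the RNA cut itself. Put a hammerhead ribozyme after the operator, and attach the mature tRNA so that cleavage falls immediately before nucleotide one. This junction matters most, because any spacer or cloning scar would stay on the tRNA. Make the ribozyme's 5′ arm complementary to the tRNA's first several bases, and finish with a processable 3′ trailer and a terminator.

The evidence for this fix is narrow, and we do not know why host processing falls short, so check your own construct. Measure fluorescence per optical density with and without the ribozyme, both induced and uninduced. Keep the constitutive suppressor as your positive control. Finally, include a catalytically dead ribozyme, which should stay dark if rescue requires cutting.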